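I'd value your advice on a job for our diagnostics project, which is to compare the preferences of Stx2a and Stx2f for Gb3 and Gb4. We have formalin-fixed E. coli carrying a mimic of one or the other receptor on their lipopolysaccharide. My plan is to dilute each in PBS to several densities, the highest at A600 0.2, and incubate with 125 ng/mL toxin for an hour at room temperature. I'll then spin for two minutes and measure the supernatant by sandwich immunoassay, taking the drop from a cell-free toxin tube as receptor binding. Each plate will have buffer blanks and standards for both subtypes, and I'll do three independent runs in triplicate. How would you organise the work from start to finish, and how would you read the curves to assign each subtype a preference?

Let's first ask whether the cells can remove enough toxin. Our 125 ng/mL is about 2 nM, or 10¹² molecules per mL. At A600 0.2 we have roughly 10⁸ cells per mL, each with around a million lipopolysaccharide molecules. Even allowing for incomplete decoration and multivalent binding, we have capacity for substantial depletion.

Could toxin simply stick to fixed bacteria? Our cell-free tube wouldn't reveal that, but sticking would have to remove a sizeable fraction, and differ between the strains, to create a false preference. These soluble toxins are meeting a dilute suspension of similar, hydrophilic surfaces in physiological salt, so background should be small and largely shared. Any pairing that stays flat will put a ceiling on it, and the receptor-free parent strain is a useful extra if available.

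The two strains might also display different amounts of mimic. That could shift a narrow preference, but we test both toxins on the same preparations, so a marked difference between subtypes remains informative.

At the bench, we wash the cells free of fixative, match their densities and make about six twofold dilutions from 0.2. We run all four pairings together with cell-free tubes, incubate for the hour, spin hard enough to clear the cells, and sample without disturbing the pellet. We dilute supernatants into the assay's working range and read each against its own subtype's standards. Then we plot the fraction bound, one minus sample over cell-free concentration, against log density for each run.

We can read depletion as receptor binding. The preferred mimic is the one giving half-depletion at the lower density, consistently across runs, while overlapping curves mean no clear preference. If a curve never reaches half, we report a limit. We'd expect Stx2a to favour Gb3 clearly and Stx2f to bind both, accepting Gb4 much more readily, and we'd report these as preferences for the mimics.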